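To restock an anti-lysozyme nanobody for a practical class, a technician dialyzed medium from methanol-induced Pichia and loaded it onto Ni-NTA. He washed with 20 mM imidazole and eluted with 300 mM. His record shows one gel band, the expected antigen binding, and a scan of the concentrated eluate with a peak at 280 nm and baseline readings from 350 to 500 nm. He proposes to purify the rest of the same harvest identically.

His plan is sound. Proteins secreted by Pichia on methanol sometimes retain a yellow pigment that a gel misses and imidazole fails to remove, and a 1% LDAO detergent wash on the column is then worth testing. That pigment absorbs broadly around 400 nm, however, and his concentrated, untreated eluate reads at baseline throughout that region. There is nothing for the extra wash to remove. He should process the remaining medium as proposed, exchange the nanobody into storage buffer and aliquot it for the class.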